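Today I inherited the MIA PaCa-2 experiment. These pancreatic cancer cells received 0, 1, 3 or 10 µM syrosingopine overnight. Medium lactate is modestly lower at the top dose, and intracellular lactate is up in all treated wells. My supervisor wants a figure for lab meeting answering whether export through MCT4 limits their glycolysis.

The top dose is tempting, but it may have acidified the cells. Near an intracellular pH (pHi) of 7.2, slipping 0.1 costs about a fifth of flux, and overnight medium acidification can contribute. Meanwhile, the extra internal lactate may simply be driving normal export through fewer working transporters.

The figure should therefore show sustained flux against measured permeability, with cSNARF1 pHi beside each point. Flux will be the post-lag slope of a 16-hour lactate time course in matched, strongly buffered wells. For permeability, I will apply 30 mM lactate for five minutes and wash it away quickly, all in drug. I multiply the initial pHi slope by independently determined intrinsic buffering capacity, then divide by [H⁺]in × 30 mM × 10^(pHi − loading pH).

Flat flux would show compensation, while proportional loss without acidification would favour export limitation. Acidified points need comparing with untreated cells brought to the same pHi.

I expect compensation in a pancreatic line, but will verify it because results elsewhere conflict. Breast cancer and osteosarcoma output may never recover, and lactate suppresses glycolysis in mouse T cells.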